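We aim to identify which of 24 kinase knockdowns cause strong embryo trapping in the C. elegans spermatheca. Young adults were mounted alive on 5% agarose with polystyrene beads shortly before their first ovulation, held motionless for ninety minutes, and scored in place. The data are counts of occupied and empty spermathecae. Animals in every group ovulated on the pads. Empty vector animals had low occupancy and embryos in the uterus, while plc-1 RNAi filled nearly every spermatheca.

Occupancy can miss a trapping defect when worms crawl freely until they are killed, since movement may help push embryos out. These animals were already motionless when they ovulated, so an embryo that the spermatheca could not expel had no such help. The count therefore answers our question without additional filming of the negatives. We will compare each knockdown's occupancy with empty vector, adjust for the 24 comparisons, and advance those with a clear increase. The remainder will be set aside as showing no strong trapping at the knockdown achieved.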